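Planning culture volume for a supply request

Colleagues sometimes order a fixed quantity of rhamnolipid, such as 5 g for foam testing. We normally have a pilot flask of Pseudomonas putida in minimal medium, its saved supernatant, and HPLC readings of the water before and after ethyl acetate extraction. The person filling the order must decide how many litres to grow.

1. Do not size the batch from aqueous readings alone. Nearly everything can disappear from the water with only about half arriving in the solvent, the rest apparently caught in an interphase.
2. Reserve some pilot supernatant and take 50 mL to pH 3.0 with HCl. Undo excess acid with NaOH, because straying well above or below this value thickens the interphase. This step matters most.
3. Mix with 10 mL of ethyl acetate for 30 minutes at ambient temperature and around 250 rpm, then centrifuge to separate the layers.
4. Note the actual layer volumes, as the water takes up solvent. Store any interphase, since it may contain product.
5. Run the reserved sample and both layers on HPLC. Calculate recovery as R = (organic concentration × organic volume)/(starting concentration × starting volume), which counts only what you can collect.
6. If the boundary stays thick, test pH 2, 3, 4 and 5 in triplicate and use the highest R. The best setting is only roughly known.
7. Prepare litres of supernatant equal to grams requested/(starting g/L × R), so the order allows for extraction losses.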